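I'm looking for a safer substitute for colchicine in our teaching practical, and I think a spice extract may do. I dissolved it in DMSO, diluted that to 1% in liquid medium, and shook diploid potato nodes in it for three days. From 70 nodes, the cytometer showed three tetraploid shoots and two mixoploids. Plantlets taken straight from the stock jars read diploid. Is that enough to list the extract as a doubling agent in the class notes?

It is not enough yet, because your stock plantlets skipped the DMSO and shaking, which can sometimes double chromosomes with nothing else added. Whether potato does this needs checking, and a few percent would explain your result.

Repeat with two concurrent groups, identical except for the extract, each large enough to leave at least 60 survivors. Measure ploidy in one shoot per survivor in both. Calculate extract yield minus DMSO-only yield, with a confidence interval and Fisher's exact test. List the extract only if it clearly exceeds that control. Meanwhile, its activity is unknown.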